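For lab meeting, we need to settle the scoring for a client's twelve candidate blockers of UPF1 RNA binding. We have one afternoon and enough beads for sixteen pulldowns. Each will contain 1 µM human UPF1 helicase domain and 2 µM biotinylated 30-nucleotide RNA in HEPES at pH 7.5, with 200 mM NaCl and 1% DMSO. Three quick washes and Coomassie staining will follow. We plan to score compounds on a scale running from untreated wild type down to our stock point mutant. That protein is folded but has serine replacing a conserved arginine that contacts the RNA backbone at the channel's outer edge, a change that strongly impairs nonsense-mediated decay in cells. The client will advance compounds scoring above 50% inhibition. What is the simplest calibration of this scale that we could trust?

The bottom of your scale has to represent no RNA binding, and nothing you describe establishes that for the mutant. Its decay defect could reflect impaired translocation or ATPase coupling, or a modest affinity loss that matters in cells. Being folded rules out gross damage, but losing one peripheral backbone contact leaves most of the binding channel intact.

Your concentrations add to that risk. With 1 µM protein and 2 µM RNA, even a substantially weakened interaction could give a strong band, although labs report mixed results for such single-contact mutants. The 200 mM salt and washes might strip the mutant away, but three quick washes do not guarantee it.

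Suppose it retained 60% of wild-type binding. Your scale's midpoint would be (100 + 60)/2 = 80% binding, so a compound inhibiting by just 100 − 80 = 20% would reach the client's cutoff. Coomassie noise could then decide what advances.

Wild type on beads without RNA gives a better floor, because it measures the sticking and carryover that would remain after complete inhibition. Omitting protein would miss that background. The 1% DMSO is unlikely to matter when matched throughout, and the biotin tether is common to treated and untreated binding reactions.

I would therefore use the sixteen pulldowns for twelve compounds, two wild-type reactions with RNA, and two wild-type reactions without RNA, all in 1% DMSO, and leave out the mutant. Score inhibition as 100 × (W − C)/(W − B), where W is the mean UPF1 band with RNA, B is the mean without RNA, and C is the band with compound.

I expect a strong wild-type band over a faint background, and I am confident this is the sounder scale, although the mutant's actual binding remains unknown. Accept the scores only if the duplicate controls agree closely relative to the gap between them, and report compounds above 50% as provisional, single-measurement hits.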